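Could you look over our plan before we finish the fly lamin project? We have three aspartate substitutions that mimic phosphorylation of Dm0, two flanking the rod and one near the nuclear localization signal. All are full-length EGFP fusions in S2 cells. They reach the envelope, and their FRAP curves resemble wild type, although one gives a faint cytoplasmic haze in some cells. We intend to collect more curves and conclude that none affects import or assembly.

Spend the time on four new plasmids first. Dm0's farnesyl group can tether a defective protein to the envelope and limit its recovery, so more curves would carry the same bias as your images.

Make a CaaX cysteine-to-serine version of wild type and of all three mutants, including those without haze. Run the eight constructs together in S2 cells at comparable expression, with free EGFP as a mobility reference. Each mutant's control is the wild type with the same CaaX status, because anchor removal alone reduces rim signal.

At 24 and 48 hours, classify about 200 cells per construct as nuclear, cytoplasmic or mixed, requiring at least 75% of the signal for either of the first two. Collect separate FRAP curves for rim, nucleoplasm and cytoplasm.

If a mutant departs clearly from its control only when unanchored, the lipid was probably compensating. Check assembly with purified protein, since cytoplasmic signal can reflect faulty import or retention. Support for this masking is narrow, so your mutants may prove normal, although endogenous lamin could still cover a defect.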